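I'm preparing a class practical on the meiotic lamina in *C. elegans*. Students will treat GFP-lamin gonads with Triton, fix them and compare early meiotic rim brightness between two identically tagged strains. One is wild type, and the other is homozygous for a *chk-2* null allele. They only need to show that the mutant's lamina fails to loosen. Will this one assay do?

Yes, it will. Extraction can mislead with partial phosphorylation mutants, some of which lose lamin normally and reveal their defect in the rim-to-interior ratio of unextracted nuclei. Your mutant lacks CHK-2 altogether, which blocks extractability as well, so the detergent will show the defect.

Have students process both strains together and express early meiotic rim signal as a percentage of the mitotic-zone signal. Keep them away from mid-pachytene and later nuclei, where wild-type lamin is resistant again. Run the practical with extraction alone.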